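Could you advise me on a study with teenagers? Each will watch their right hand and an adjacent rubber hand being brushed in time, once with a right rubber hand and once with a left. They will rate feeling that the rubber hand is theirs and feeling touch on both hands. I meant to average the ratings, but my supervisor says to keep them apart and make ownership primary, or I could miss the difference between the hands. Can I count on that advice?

Yes. Separate scoring removes a known source of dilution. In healthy adults, a left rubber hand beside the brushed right hand lowers ownership ratings, while ratings of touch on both hands stay high. Averaging therefore roughly halves the difference in scale points, and ownership alone can reveal an effect that the average misses. The size of the effect may differ in teenagers, but keeping the scores apart costs you nothing.

Keep your ownership wording, which names neither side. Put both rubber hands in the same spot beside the brushed hand, because a left one placed where the hidden left hand is felt to be can itself feel owned. For recruitment, the rough adult planning value is a paired effect of dz = 0.6, which calls for about 25 participants for 80% power.

Report touch separately, and do not take high touch ratings with the left rubber hand as a failed control. For your primary result, subtract each teenager's left-hand ownership rating from their right-hand one and test those differences against zero.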